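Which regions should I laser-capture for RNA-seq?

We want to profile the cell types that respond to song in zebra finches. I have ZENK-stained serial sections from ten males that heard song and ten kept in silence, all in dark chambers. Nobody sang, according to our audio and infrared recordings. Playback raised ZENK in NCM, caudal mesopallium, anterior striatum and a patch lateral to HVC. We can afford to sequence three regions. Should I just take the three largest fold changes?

Best answer: First rebuild the map using only birds that sat still. Song can set half or more of zebra finches hopping, even in darkness, and hopping induces ZENK without any hearing. Your striatal and lateral patches are both in movement territory, so ranking by fold change could spend two thirds of your budget on the wrong system.

1. Have someone blind to treatment count hops, steps and wing movements in both groups, covering the session and the hour before.

2. Derive a stillness cutoff from resting controls, since no validated one exists. You have seen the sections, so ask a colleague who hasn't. Keep awake, silent birds that pass it in either group. Report exclusions, which may favor less responsive birds.

3. Top up your sample. If a fraction p qualifies, retaining n takes about n/p birds, so six listeners may cost twelve or more. That loss rate rests on little evidence, so use your recordings as the pilot.

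4. Analyze movers separately, ideally alongside birds that move without playback.

5. Measure song nuclei, their auditory borders and adjacent movement areas separately. They can lie tens of micrometers apart, which also matters when you cut.

6. Plot each region against movement. To allow for saturation, try log(expression) = a + b × log(1 + movements) + c × playback, coding playback as 0 or 1. Trust c only if the groups overlap in movement.

7. Inspect cerebellar lobule VI and the anterior striatum. If either is induced in a supposedly still bird, rewatch its video.

Choose your three regions from those where still listeners exceed still controls. Signal confined to movers is movement-associated, whether from motor commands or bodily feedback. Don't simply strike off every known movement area, because parts of the posterior lateral nidopallium and adjacent ventral mesopallium also respond to hearing.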